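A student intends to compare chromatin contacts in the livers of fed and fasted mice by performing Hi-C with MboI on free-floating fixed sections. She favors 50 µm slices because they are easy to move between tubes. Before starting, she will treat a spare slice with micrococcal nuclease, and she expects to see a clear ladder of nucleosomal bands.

**What will go wrong with her libraries?** They will be made from poorly cut chromatin, because restriction digestion works badly in fixed liver sections thicker than about 10 µm.

**Would a clear ladder show that her slices are suitable?** It would not. Micrococcal nuclease works well even at 50 µm, where MboI struggles.

**What should she do instead?** She should fix small blocks in 1% paraformaldehyde for 4 h at 17°C, section them at 8–10 µm, and assess cutting by running de-crosslinked DNA from an MboI digest beside an undigested control.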